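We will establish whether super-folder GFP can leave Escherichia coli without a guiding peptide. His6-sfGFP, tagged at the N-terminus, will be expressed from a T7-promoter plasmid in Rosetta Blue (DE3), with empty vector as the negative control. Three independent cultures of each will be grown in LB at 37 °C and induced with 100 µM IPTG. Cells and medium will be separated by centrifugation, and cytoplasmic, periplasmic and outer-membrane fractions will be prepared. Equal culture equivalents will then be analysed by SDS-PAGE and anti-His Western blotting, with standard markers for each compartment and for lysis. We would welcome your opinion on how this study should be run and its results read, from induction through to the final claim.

If sfGFP accumulates in the medium while the cytoplasmic marker stays in the cells, the obvious reading is that it leaves E. coli without a signal peptide. The design can support that reading.

Induce at an OD600 of about 0.5 and sample at roughly 0, 2, 4, 8 and 12 hours, recording culture density. Filter the cleared medium to remove residual cells, and keep blots within their linear range. Express sfGFP and each marker as a percentage of its own total, for example using GroEL for cytoplasm and lysis, MBP for periplasm and OmpA for outer membrane. Periplasmic signal preceding that in the medium would suggest passage through the envelope in stages.

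Lysis would undo the claim if sfGFP and the cytoplasmic marker appeared outside in similar proportions, and the planned controls will reveal that. One might also wonder whether the N-terminal tag acts as an export signal. To do so it would need to resemble one, but Sec and Tat signals have a hydrophobic core, with Tat also requiring a twin-arginine motif. Six histidines provide neither, and proteins bearing this tag routinely remain cytoplasmic. The tag is not a credible cause of export and needs no extra control here.

Provided that extracellular sfGFP clearly exceeds lysis marker release in all three cultures, the straightforward reading holds: sfGFP leaves this strain without a guiding peptide, by a route still to be identified.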